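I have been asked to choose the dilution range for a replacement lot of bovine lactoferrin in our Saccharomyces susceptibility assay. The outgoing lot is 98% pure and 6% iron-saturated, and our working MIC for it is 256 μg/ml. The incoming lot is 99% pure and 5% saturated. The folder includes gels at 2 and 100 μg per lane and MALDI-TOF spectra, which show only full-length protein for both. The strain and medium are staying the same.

Lactoferrin's potency against yeast appears to depend on its fragment content as well as its empty iron sites. That becomes a problem when one product is fragment-rich and another is largely intact, because the intact one can be around 16 times weaker at similar binding capacity. Purity figures or a lightly loaded gel would leave that possibility open.

Here I already have overloaded lanes and spectra, and neither lot shows fragments. I am comparing intact protein with intact protein, so the ordinary estimate is reasonable.

Purity times unoccupied fraction is 0.98 × 0.94, or about 0.92, for the old lot. For the new one it is 0.99 × 0.95, or about 0.94. The predicted MIC is therefore 256 × 0.92 / 0.94, roughly 250 μg/ml, which a doubling series cannot distinguish from the present value.

I will run 32 to 1,024 μg/ml with the old lot as the routine control, and accept agreement within one dilution. Nothing here calls for extra iron treatments or fractionation.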